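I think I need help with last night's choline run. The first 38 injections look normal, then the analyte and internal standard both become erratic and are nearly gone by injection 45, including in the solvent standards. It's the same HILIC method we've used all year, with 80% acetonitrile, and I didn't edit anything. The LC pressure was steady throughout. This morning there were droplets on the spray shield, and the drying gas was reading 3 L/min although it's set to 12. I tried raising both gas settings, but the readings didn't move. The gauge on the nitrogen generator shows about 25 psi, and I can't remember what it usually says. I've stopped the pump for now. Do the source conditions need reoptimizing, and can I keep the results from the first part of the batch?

Don't reoptimize, because this looks like a nitrogen supply failure. Most instruments need roughly 80 to 100 psi, and 25 would explain the low gas flow, wet shield and fading signal.

Leave the LC off, put the MS in standby and restore your original settings. Close the generator outlet briefly, if the manual permits. If pressure recovers, look for a downstream leak, although a weak compressor can also recover without load. If it stays low, check the compressor or house air, filters and alarms, and call for service. A regulated nitrogen dewar can keep you going, whereas a cylinder lasts only hours.

Let the source cool, clean the shield, and check the drain and vacuum readings. Once gas holds at 12 L/min, allow 30 minutes at temperature, then run a blank and system suitability standards.

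The early results are probably usable up to the last passing QCs before the decline, provided the calibration passes and your SOP allows partial acceptance. Plot internal standard area against injection number and check any gas log, since the decline may have begun before injection 39. Reinject everything after those QCs with calibrators and QCs, and recap and refrigerate the vials now so they remain usable.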